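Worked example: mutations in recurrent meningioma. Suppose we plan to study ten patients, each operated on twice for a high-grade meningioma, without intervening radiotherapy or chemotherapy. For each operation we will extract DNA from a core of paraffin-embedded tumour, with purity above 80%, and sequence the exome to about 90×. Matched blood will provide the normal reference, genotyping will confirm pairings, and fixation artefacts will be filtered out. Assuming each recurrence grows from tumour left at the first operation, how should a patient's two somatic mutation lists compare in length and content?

A tumour grows as a branching family of clones. Every cell inherits the founding mutations, while later ones are confined to particular branches, which often occupy different regions. Sequencing one core reveals mutations common in that small piece.

Could the choice of piece change the comparison? It would matter little in a uniform tumour, but high-grade meningiomas are often regionally diverse. Moreover, the first core comes from tissue that was removed, whereas the recurrence descends from tissue left behind. High purity and 90× coverage cannot reveal branches that were never sampled.

We should therefore expect partly overlapping lists, with a shared trunk, often including an NF2 mutation, and mutations private to each operation. The second list need not contain all of the first. Further cell divisions tend to lengthen it, but it could be similar in length or shorter. Mutations seen only at recurrence may have existed elsewhere in the original tumour, and those apparently lost may never have been in the recurring lineage. Separating change over time from regional variation requires several cores per operation.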